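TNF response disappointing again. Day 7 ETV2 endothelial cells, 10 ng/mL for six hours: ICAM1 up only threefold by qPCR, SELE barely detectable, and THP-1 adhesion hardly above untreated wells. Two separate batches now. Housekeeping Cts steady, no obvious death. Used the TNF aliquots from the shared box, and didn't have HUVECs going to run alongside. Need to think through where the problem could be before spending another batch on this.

My first suspect is the shared TNF. Both batches got it, I don't know its history, and all three readouts are weak together. Six hours at 10 ng/mL should be plenty, with ICAM1 typically up tens of times in HUVECs. Repeated thawing, storage without carrier or a mislabeled concentration could each explain this.

I can test that without spending any endothelial cells, because THP-1 cells respond to TNF. I'll compare the shared stock with a new vial at 0, 0.1, 1 and 10 ng/mL and measure NFKBIA and CXCL8 after one to two hours. If the new vial is much more potent, I'll switch, making single-use aliquots with 0.1% BSA and keeping them at −80°C.

If both work, the cells are next. iPSC-derived endothelium often induces SELE and VCAM1 less strongly than HUVECs, and day 7 may be early, especially if dox is still on. Unconverted cells would dilute the response further. I'll check CD31 and CD144 by flow, enrich with beads if purity is below about 90%, and try another five to seven days off dox in endothelial medium. I should also check that medium for hydrocortisone, which can dampen the response, and leave it out for the last 24 hours.

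Meanwhile, the existing samples can tell me something. If untreated ICAM1 is already high, the small fold change may reflect baseline activation, though that wouldn't explain the missing SELE. Those primers need checking on known positive cDNA, but poor adhesion argues against a purely qPCR problem.

The next endothelial test only needs a few wells, with validated TNF and borrowed or freshly thawed HUVECs alongside. I'll read nuclear p65 at 30 minutes, RNA at four hours, nearer the SELE peak, and adhesion at six. No p65 movement in my cells points to the receptor or upstream signaling, while normal movement with little SELE suggests immaturity. If extra culture doesn't help, I'll use HUVECs for adhesion while trying a differentiation through mesoderm.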